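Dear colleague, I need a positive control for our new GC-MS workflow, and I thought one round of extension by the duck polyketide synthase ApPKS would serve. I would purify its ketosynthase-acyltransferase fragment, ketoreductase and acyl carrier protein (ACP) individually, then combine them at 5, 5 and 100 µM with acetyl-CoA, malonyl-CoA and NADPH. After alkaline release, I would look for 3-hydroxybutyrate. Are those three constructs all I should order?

Pairing an enzyme with its own carrier is customary, but separated ApPKS domains load their ACP without giving detectable condensation product. Extra time or substrate does not help. *Escherichia coli* ACP does give product, so order that too.

Run the carriers in parallel, with equal concentrations of the phosphopantetheine-bearing form. Verify carrier loading and starter attachment to the ketosynthase by mass spectrometry. Also order a ketosynthase active-site cysteine-to-alanine mutant, and confirm that it gives no product, to exclude host enzymes. Make the *E. coli* ACP reaction your positive control.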